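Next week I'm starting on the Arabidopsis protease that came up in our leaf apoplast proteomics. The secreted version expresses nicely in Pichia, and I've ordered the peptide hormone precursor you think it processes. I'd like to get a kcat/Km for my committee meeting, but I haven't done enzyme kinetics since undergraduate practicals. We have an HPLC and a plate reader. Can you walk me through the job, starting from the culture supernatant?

I'd follow precursor loss by HPLC, which gives kcat/Km directly at substrate concentrations well below Km.

1. Filter, concentrate and buffer exchange the supernatant. Purify by affinity or ion exchange, then gel filtration, processing an empty-vector control alongside.
2. Titrate active sites with a tight-binding inhibitor, or use A280 and report a lower limit.
3. Try 2 µM precursor with 1, 10 and 100 nM enzyme in 50 mM MES, pH 5.5, at 25 °C, using low-binding tubes. If cleavage is weak, compare pH 5 to 7, roughly the apoplast's range, in an acetate/MES/HEPES mix, since a single pH can make a good substrate look poor.
4. Quench six to eight samples over an hour with TFA to 1%, and run on C18 at 214 nm.
5. Fit peak area to an exponential decay. Divide the rate constant (per second) by molar enzyme concentration for kcat/Km, and report it with the pH.
6. Halve the substrate. If the constant rises, go lower; otherwise, run triplicates.

Save the product peaks to confirm the cleavage site by mass spectrometry.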